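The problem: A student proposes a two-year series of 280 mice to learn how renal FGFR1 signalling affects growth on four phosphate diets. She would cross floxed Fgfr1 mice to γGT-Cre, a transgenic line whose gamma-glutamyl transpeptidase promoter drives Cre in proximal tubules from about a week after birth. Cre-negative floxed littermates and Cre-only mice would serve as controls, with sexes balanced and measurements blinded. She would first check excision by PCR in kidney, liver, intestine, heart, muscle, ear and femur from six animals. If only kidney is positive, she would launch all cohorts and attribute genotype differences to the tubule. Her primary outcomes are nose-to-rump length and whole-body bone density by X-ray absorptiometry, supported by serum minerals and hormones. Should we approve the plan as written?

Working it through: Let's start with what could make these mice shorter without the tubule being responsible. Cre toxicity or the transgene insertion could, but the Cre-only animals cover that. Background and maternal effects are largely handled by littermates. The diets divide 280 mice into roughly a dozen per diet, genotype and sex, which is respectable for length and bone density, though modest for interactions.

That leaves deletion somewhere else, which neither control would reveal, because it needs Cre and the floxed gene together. So does her panel sample the structures she will measure? Nose-to-rump length is mostly spine, and vertebrae also contribute substantially to whole-body density, yet her only bone is femur. Limb bones come from lateral plate mesoderm, vertebrae from somites and spinal cord from neural tube. A transgene briefly active in part of the embryonic axis could leave a permanent deletion there while sparing the femur and her soft tissues. Postnatal onset in the tubule says nothing about that.

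Would it matter? FGFR1 acts in axial and skeletal development, and wedged or fused vertebrae could shorten a mouse and shift its projected density in either direction. Serum results would not settle the cause, since a real renal change could coexist with a local defect. I cannot tell from the proposal whether this line recombines in the spine, but her screen could pass with both primary outcomes confounded.

I would not approve it as written. She should add separately dissected spine, including tail vertebrae, to the PCR in those six animals. She should also compare pilot mutants with littermates for curled tails and vertebral deformities on radiographs. If both checks are clean, she can launch. Otherwise, she needs an independent or adult-induced tubule driver before crediting length or whole-body density to the kidney.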